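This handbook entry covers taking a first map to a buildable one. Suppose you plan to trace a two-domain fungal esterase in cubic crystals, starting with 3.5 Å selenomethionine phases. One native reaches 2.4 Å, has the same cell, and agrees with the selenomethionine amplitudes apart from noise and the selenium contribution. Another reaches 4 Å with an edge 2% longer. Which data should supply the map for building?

The usual move is to extend phases into the best native, and it is correct here. A poorer, close-cell native earns priority when weak density must be averaged between different cells. In that setting, a sharp but shrunken partner reportedly gives unreadable maps for at least one cubic two-domain protein. Your 2.4 Å native is isomorphous, so there is no operator between cells to get wrong.

1. Put both sets on the same indexing and scale them, because some cubic groups allow alternative indexing.
2. Attach the experimental phases and their probability distributions to the native amplitudes. Isomorphism makes that transfer valid.
3. Run solvent flattening and histogram matching at 3.5 Å, so that extension starts from improved phases.
4. Extend to 2.4 Å in thin shells, because each new shell draws on the phases already estimated.
5. Inspect connectivity and side chains to confirm that the added detail is real.

Leave the 4 Å set in reserve and build into the extended 2.4 Å map.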